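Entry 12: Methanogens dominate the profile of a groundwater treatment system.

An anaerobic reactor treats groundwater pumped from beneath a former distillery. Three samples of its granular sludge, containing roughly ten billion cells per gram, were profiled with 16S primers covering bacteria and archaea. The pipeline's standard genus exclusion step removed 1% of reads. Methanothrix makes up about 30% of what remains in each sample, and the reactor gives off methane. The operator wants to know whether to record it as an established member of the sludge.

Assessment: The ordinary reading is correct, and Methanothrix can be recorded as a major member of the sludge.

Methanogen reads are doubtful when a sample contains so little DNA that material from reagents or handling competes with it, as can happen with clear water from a deep aquifer. Archaea do occur in extraction blanks, and published contaminant lists mostly miss them because they were compiled from work on bacteria. For such samples, neither passing the filter nor suiting the chemistry shows residence, and the claim requires sequenced controls capable of detecting archaea.

Here the extracted material was sludge with about ten billion cells per gram. Its own DNA overwhelms trace background, which could not reasonably supply nearly a third of the reads.

Procedure:

1. Complete the usual read trimming, denoising and chimera removal, and confirm that each library has adequate depth. Review routine run controls as you would for any batch.
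2. Confirm the genus assignment against a current reference database. Older records may use the name Methanosaeta.
3. Keep the filtered table. Removing a fraction f of reads multiplies the remaining shares by 1/(1 − f). With f = 0.01, the factor is about 1.01, which changes nothing of importance.
4. Calculate the mean and range for the three samples. Describe these as shares of reads, since primer preferences and gene copy numbers keep them from being exact shares of cells.
5. Enter the finding as: "Methanothrix was abundant in all three sludge samples, at about 30% of filtered reads, consistent with the reactor's methane production."
6. Save the primer and pipeline details so that later profiles can be compared fairly.

The entry can then be closed, and monitoring can continue on its normal schedule without a separate investigation of where these reads came from.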